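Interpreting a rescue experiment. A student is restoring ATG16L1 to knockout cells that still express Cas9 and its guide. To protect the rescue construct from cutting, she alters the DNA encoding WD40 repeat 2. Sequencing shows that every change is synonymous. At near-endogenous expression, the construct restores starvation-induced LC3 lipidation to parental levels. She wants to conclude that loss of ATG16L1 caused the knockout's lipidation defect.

Ordinarily, a lightly edited construct is treated as wild type, an assumption that fails if a repeat is deleted. The broken propeller then supports almost no canonical lipidation and may lose FIP200 binding despite retaining the site. Whole-domain removal is gentler, though a lone stimulated measurement can overlook delayed induction and reduced basal turnover. Published findings are inconsistent, so check such deletions in your own system.

Synonymous changes, however, leave the protein identical. The student should compare bafilomycin-dependent LC3-II accumulation across parental, knockout and rescued replicates, and draw her conclusion as planned.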